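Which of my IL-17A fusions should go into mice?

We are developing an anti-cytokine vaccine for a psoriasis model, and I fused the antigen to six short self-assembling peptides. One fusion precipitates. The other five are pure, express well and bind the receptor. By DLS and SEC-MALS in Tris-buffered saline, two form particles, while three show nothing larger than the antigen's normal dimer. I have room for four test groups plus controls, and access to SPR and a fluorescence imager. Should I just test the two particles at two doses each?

Your three "unassembled" fusions were sized in dilute buffer, which is very different from tissue. A fusion can show no peptide-driven assembly by either method and still be substantially more immunogenic than unfused antigen, so keep them eligible. Crowding may favor weak, reversible oligomers, or the peptide may interact with antigen-presenting cells. Neither explanation is proven.

1. Exclude only for poor purity, precipitation, inadequate yield or lost native binding. That leaves five. Record their sizes and keep the unassembled fractions.

2. Look for avidity by SPR. Immobilize the receptor, inject each fusion and unfused antigen at equal molarity, say 200 nM for two minutes, and follow dissociation for fifteen minutes. Plot ln(R/R0) against time, where R is the response and R0 its value as dissociation starts. For simple binding, the slope is −koff, although your dimer may give a curve. Run about six repeats and judge differences against their scatter. Slower dissociation or a stronger receptor ELISA signal favors a fusion, but neither is required.

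3. If you can spare a few mice, inject comparably dye-labeled fusion and unfused antigen into opposite footpads. Image the popliteal nodes for at least 72 hours, comparing within each mouse. A fusion that trails on day one can lead on day three.

4. Fill your four groups using those hints, prior evidence that each peptide assembles, and variety of peptide type. Include apparently unassembled fusions. Break ties toward small or shielded scaffolds, which tend to draw fewer antibodies against themselves.

5. Immunize alongside unfused antigen with identical domain boundaries, dose and adjuvant. Measure cytokine neutralization, antigen titers and anti-scaffold titers.

The evidence is thin, and dissociation and retention have no validated cutoffs, so check afterward whether any screen tracked the outcome. Require particles only if your product must be a defined particle or your epitopes depend on that assembly.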